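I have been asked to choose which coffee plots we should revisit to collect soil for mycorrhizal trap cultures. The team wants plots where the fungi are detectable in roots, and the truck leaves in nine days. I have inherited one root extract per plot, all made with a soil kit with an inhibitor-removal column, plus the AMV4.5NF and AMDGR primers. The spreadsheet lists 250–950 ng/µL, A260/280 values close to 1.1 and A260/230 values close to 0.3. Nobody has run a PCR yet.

Most people would first re-extract everything that misses the purity cutoff, which here means every plot. That could use up my nine days replacing workable DNA. The ratios tell me that something besides DNA absorbs ultraviolet light, but they cannot tell me whether it inhibits Taq after dilution. What counts more is that these preps went through inhibitor removal. A CTAB replacement could score a little better and fail outright.

Tomorrow I will dilute a handful by a factor of the reading over 20 and use 2 µL per 25 µL reaction. Even with overstated concentrations, that should supply enough of a short, multicopy target. If I see distinct bands near 300 bp and a blank no-template control, I will screen the rest and shortlist the positive plots.

Negatives will get more template, less template and a spike of amplifiable DNA before I interpret them. Evidence for weakly colonised roots is lacking, so I will label remaining blanks as not detected. I will not rank plots by band brightness, and I will sequence representative products.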